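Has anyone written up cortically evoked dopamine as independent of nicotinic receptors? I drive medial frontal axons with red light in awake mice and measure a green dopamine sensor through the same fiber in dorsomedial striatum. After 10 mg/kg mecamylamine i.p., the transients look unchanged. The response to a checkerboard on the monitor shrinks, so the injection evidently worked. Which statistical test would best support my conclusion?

No test can support it yet. An injection at that dose can blunt visually evoked dopamine while missing an optogenetic response that local mecamylamine would cut by more than half. Your checkerboard control therefore validates the dose only for the checkerboard. Intense artificial drive might overwhelm a partial block, but that explanation is untested. Peripheral effects restrict higher doses, and dimming the light is no assured fix.

You need drug access at the fiber tip, probably through optofluid cannulas in a new cohort. Stimulate twice a minute for about 7.5 minutes, infuse 0.6 µL of fresh, filtered mecamylamine (2 µg/µL in sterile saline) over 10 minutes, and repeat the stimulation. Run matching saline sessions in those animals on counterbalanced days. Divide each post-infusion peak by its baseline peak, multiply by 100, and make a paired comparison of drug and saline.

This recipe rests on little data, and at about 10 mM the drug could affect NMDA receptors too. See whether evoked cholinergic interneuron calcium signals persist before calling any reduction purely nicotinic.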